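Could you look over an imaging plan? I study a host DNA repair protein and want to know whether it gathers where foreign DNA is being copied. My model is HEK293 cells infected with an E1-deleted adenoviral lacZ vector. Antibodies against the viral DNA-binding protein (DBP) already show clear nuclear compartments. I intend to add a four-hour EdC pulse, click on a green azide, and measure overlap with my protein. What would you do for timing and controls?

Change the nucleoside first. EdC does not usefully label adenoviral DNA in HEK293 cells, even though the vector replicates there. Your protein would appear to sit in compartments that make no DNA, and adjusting the copper reaction would not help.

Use 5-vinyl-2′-deoxyuridine (VdU) and detect it with acridine orange–6-methyl-tetrazine (AO-6MT). This probe intercalates into DNA, which greatly speeds its copper-free reaction with VdU. An ordinary tetrazine dye is likely to show nothing.

1. Set up pilot coverslips of your own HEK293 cells, including infected ones that will receive probe but no VdU.
2. Add VdU from 16 to 20 hours after infection, titrating up to the working concentration of 50 µM. Compare infectious yield with unlabeled cultures to see whether labeling disturbs the infection.
3. Fix in 3% paraformaldehyde for 15 minutes, quench in 25 mM ammonium chloride for 10 minutes, and permeabilize in 0.5% Triton X-100 for 5 minutes.
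4. Immunostain DBP in red and your repair protein in far-red. Avoid a GFP fusion, because it overlaps with acridine orange.
5. Incubate in fresh 50 µM AO-6MT in PBS for 4 hours at 37°C.
6. Confirm that the signal coincides with DBP and exceeds the no-VdU control. If compartments remain dark while a positive control stains, suspect failed incorporation.
7. Only then measure overlap with your protein.

To follow recruitment over time, fix separate coverslips at each point. Prolonged AO-6MT exposure stalls replication in living VdU-labeled cells, which would be especially misleading in a study of DNA repair.

If you later change cell lines, repeat the pilot. EdC also fails in HER911 cells but works in A549, and the cause is unsettled, so you cannot predict how another line will behave.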